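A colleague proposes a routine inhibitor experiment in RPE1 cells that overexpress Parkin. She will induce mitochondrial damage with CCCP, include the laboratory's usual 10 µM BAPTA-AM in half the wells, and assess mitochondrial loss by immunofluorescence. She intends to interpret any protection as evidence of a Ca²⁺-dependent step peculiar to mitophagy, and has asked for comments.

The concentration needs changing. Her usual dose substantially impairs overall autophagic flux in this line, so mitochondria could persist without any step peculiar to mitophagy being affected. She should work at 5 µM, where clearance still falls and flux shows no detectable decline. Other doses or cells call for a bafilomycin A1 flux test beforehand. Sparing flux does not establish that the drug works through Ca²⁺, as an off-target effect remains possible. I recommend proceeding at 5 µM and adding a mitochondrial Ca²⁺ uniporter knockdown, with its own flux measurement, as independent evidence.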